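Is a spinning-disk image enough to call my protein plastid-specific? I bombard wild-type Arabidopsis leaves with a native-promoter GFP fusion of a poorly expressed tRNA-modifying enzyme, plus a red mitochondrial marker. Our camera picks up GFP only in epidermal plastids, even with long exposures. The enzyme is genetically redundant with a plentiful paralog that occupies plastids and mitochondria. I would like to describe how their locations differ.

Calling it plastid-specific now could drop a real compartment. With a plentiful, redundant paralog present, part of a scarce protein's distribution can remain undetectable despite long exposures.

Bombard verified paralog-knockout leaves alongside wild type with that same construct. Keep camera settings equal, and check mitochondrial marker overlap in single planes. Separately, try a strong-promoter fusion in wild type. Mitochondrial labeling in both tests supports a second destination, though it does not measure the normal pool there. Labeling only under the strong promoter might be mistargeting.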